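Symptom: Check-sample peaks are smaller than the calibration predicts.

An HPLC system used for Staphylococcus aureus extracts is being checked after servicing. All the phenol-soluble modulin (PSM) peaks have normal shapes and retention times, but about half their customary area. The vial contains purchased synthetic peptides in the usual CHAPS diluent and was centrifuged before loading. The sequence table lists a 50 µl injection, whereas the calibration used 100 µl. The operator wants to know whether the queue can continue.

Likely cause: The smaller injection put half as much peptide on the column.

Low PSM peaks in CHAPS deserve a closer look when bacteria were lysed before extraction. A cleared lysate can give less peptide than a wash of intact cells, perhaps because released proteins or lipids carry it into the pellet. This vial holds synthetic peptides and has never contained cells, so that explanation does not apply.

Action: Treat this as a routine volume mismatch.

1. Express the calibration as peak area against mass injected.
2. Read the mass for each check-sample peak from its own curve.
3. Divide by the actual injection volume, 0.050 ml, to obtain the concentration in the vial.
4. Compare that value with the nominal concentration, using your normal acceptance limits.
5. Restore the 100 µl setting throughout the sequence and reinject the check sample. Its areas should roughly double.

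If the check passes, continue the queue. There is no reason to change the detergent or to search for peptide in cell debris.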